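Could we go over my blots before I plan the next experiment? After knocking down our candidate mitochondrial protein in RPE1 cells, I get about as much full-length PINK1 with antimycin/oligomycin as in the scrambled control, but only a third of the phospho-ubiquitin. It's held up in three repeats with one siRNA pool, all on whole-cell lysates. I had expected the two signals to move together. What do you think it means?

My best bet is that PINK1 still accumulates after knockdown, but less of it becomes active. The signals can separate because stabilized PINK1 must also assemble at the TOM complex, dimerize and autophosphorylate. With one siRNA pool, though, you can't yet attribute that to your candidate.

I'd consider these explanations, in this order:

1. PINK1 is poorly activated or in the wrong place, which a whole-cell blot would miss. Look for reduced autophosphorylation on a Phos-tag gel. If it falls, check surface exposure by proteinase K treatment of isolated mitochondria, and look for the roughly 700 kDa PINK1-TOM complex by blue native PAGE in 1% digitonin.
2. The effect is off-target, which would repeat just as consistently. Test the individual siRNAs, confirm knockdown and rescue with resistant cDNA. Use CRISPRi if they disagree.
3. There is less ubiquitin available to phosphorylate. RPE1 cells have little or no endogenous Parkin, so the signal depends largely on ubiquitin placed by other ligases. Blot mitochondrial fractions for total ubiquitin. If your line expresses added Parkin, check its level and recruitment, since weaker amplification could explain the whole drop.
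4. Phospho-ubiquitin is removed faster. I'd pursue deubiquitinases such as USP30, or phosphatases, only if the other checks are normal.

For the next experiment, run scrambled control, two individual siRNAs and the rescue at 0, 1, 3 and 6 hours of antimycin/oligomycin. Blot for PINK1, phospho-ubiquitin, your candidate and a mitochondrial marker such as HSP60, and run the three-hour samples on Phos-tag. Use EDTA-free lysis buffer with phosphatase inhibitors and 10 mM N-ethylmaleimide. Check depolarization with TMRE in parallel, and include a dilution series of control lysate, because a saturated PINK1 band could hide a real decrease.

A rescuable loss of autophosphorylation would place your candidate at or before PINK1 activation. Normal autophosphorylation would point you towards ubiquitin supply, access or turnover.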